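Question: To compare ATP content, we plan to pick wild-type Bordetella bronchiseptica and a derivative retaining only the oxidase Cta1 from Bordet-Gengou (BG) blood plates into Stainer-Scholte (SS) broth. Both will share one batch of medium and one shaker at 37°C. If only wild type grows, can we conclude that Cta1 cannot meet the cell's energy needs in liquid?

Model answer: Badly made broth would be most people's first suspect, but wild-type growth in the same batch clears it.

What remains untested is the influence of conditions before the assay. A state acquired earlier can persist however carefully the assay is standardised. Fat from fasted rats, for example, can fail to respond to angiotensin II in culture, probably because fasting has depleted a signalling protein.

Growth on BG is the counterpart of the donor's feeding history, and here it would lead us to underestimate Cta1. For reasons still unknown, this mutant does not grow on direct transfer from BG to SS broth, although it approaches the wild-type rate after growing on SS agar.

The conclusion is therefore unjustified. Restreak both strains once on SS agar, supplemented like the broth, and inoculate broth at equal density from each kind of plate. Growth only from SS agar implicates history, while failure from both would suggest a real defect. Measure ATP in cultures started from SS colonies.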